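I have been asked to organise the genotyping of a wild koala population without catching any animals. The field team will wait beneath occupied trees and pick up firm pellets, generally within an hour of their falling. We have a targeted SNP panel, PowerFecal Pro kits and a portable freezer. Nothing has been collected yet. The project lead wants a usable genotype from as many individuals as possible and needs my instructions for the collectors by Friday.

The decision that matters most happens under the tree. Koala cells lie on the pellet's surface, and I need them washed into lysis buffer before anything is frozen. Freezing pellets and shaving them later sounds protective, but it can leave well over half the loci uncalled. A shaken wash can approach tissue call rates, probably because it samples the whole surface while leaving most plant material and inhibitors behind.

My instructions will be these.

1. Prefill tubes with 800 µL of CD1, choosing tubes wide enough for a pellet to move.
2. Add one pellet promptly, within about two hours of defecation. Cap the tube and shake to wash the entire surface without breaking it. Soaking alone helps little.
3. Remove the pellet and keep the liquid.
4. Keep the wash cold and freeze it at −20°C as soon as possible. Transport it frozen and extract within a month, since longer storage is untested.
5. Put the liquid directly into the kit's first step. Heat for one hour at 65°C, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.

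Before the survey, I will settle shaking time and force using several pellets from the same animals, then teach everyone one routine. Anyone unable to wash can swab the fresh surface, though some swabs will fail badly.

I will score each sample as uncalled loci divided by panel loci, because DNA yield also counts microbes and leaves. I need the worst samples and the fraction passing our threshold as well as the mean. Replicate pellets will show whether the calls agree.

The evidence is limited to koalas in a humid climate, one kit and immediate freezing. Old, dry or soft droppings would need their own check.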